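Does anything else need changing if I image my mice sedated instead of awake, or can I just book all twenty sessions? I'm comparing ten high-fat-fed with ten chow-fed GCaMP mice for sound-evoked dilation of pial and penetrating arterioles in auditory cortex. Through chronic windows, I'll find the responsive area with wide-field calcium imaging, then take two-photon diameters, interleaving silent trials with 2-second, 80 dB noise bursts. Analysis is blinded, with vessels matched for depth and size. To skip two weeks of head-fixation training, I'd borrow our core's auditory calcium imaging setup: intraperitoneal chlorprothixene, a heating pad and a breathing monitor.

Your silent trials will account for spontaneous vasomotion, blinding protects the measurements, and matching depth and size stops you comparing different kinds of arteriole. The heating pad and breathing monitor cover chilling and obvious respiratory depression. But all of that could work, with a crisp calcium map in every mouse, and the diet comparison could still mislead you, because the core's setup was chosen to preserve neuronal responses and you are measuring smooth muscle.

Chlorprothixene blocks alpha-1 adrenergic, serotonin, histamine and muscarinic receptors as well as dopamine receptors. Several of those help set arteriolar tone or shape evoked dilation, and alpha-1 blockade can also lower blood pressure. An arteriole that has already relaxed, whether directly or to compensate for lower pressure, has less room to dilate when the sound arrives, although reports differ on whether the drug actually weakens evoked dilation. Silent trials would share that shifted baseline, and neither normal breathing nor a healthy GCaMP response would reveal it.

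You might hope the effect cancels because both groups get the drug, but high-fat feeding can itself alter sympathetic tone, blood pressure and endothelial function, so the same blockade may act differently in each. The drug is also lipophilic, and dosing by body weight won't guarantee equal brain exposure in fat and lean animals. You could therefore create a diet difference or hide a real one. I can't say which, or how large the distortion would be, and twenty sedated sessions couldn't tell you either.

Swapping to isoflurane or dexmedetomidine would only bring other vascular effects. A small pilot comparing awake and sedated mice would need the training anyway, and would be too small to rule out an interaction with diet. Against that, two weeks is a modest cost for animals you have already fed and implanted.

I would drop the sedative, do the head-fixation training, and book the twenty sessions awake. Include the 80 dB bursts in that training so startle subsides, and record movement during imaging so you can exclude affected trials by the same rule in both groups, since moving also dilates cortical arterioles.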